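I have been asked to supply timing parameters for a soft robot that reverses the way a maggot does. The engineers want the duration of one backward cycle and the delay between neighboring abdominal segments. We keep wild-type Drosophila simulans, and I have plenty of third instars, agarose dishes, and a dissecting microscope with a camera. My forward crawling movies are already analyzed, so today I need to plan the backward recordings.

What I need most is consecutive cycles. If these larvae resemble melanogaster, they will rarely reverse for more than two waves, and a poke will wear off quickly. A lasting squeeze on the thorax gives melanogaster runs of 3–10 backward waves, so I will pilot that in simulans.

I'll tease one filament from dental floss, slip an overhand loop over the head, and tighten it ahead of the first abdominal denticle band until it indents without cutting. Then I'll trim the ends and leave it on. Tightness will take practice. If peristalsis stops, I'll tie a fresh larva more loosely.

After 30 seconds on 0.8% agarose, I'll film the inverted dish for 1–2 minutes at 30 frames per second, keeping straight runs of at least three waves. Denticle spacing gives me A1–A7 lengths, and A7's dominant frequency f gives the period, 1/f. Where multitaper coherence with A7 is significant, I'll divide unwrapped phase in degrees by 360f and regress on segment number for the delay per segment.

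The engineers should know that these timings are constriction-induced and may differ from spontaneous ones.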